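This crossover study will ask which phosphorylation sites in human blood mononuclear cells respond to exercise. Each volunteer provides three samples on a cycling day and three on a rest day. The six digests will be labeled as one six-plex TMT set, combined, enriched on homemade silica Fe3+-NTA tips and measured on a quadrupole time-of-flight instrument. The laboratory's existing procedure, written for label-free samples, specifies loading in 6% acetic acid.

The peptides will already carry TMT when they reach the resin, so 6% acetic acid may let phosphopeptides through. Within-volunteer ratios would conceal this shared loss. We will therefore equilibrate and load in aqueous 0.5% acetic acid, near pH 3, without acetonitrile. Because the gain is uncertain, a labeled pilot will be split between both buffers. Flow-through and washes will be dried, desalted and re-enriched in the milder buffer. We will report each peptide's first-eluate area divided by its summed area in both eluates as an optimistic estimate of recovery.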